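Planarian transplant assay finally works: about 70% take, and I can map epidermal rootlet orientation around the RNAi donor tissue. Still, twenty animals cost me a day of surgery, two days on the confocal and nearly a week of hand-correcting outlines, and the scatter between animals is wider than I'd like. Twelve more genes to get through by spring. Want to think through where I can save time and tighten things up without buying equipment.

I'd tackle the outlines first, since they cost the most and you may not need them. If the question is rootlet angle against distance from the graft, draw only the graft boundary, detect rootlets automatically and average in bins a cell or two wide. OrientationJ in Fiji gives an axis, but detecting reversals needs rootlet asymmetry or a basal body marker. If you need per-cell values, train Cellpose on your corrected outlines. Validate either route on a few animals kept out of training.

Next, use your existing data to see how few fields give the same animal mean. You can probably image just a shallow surface stack along strips anterior, posterior and lateral to the graft, plus a distant reference field.

For scatter, standardise animal size, starvation, graft position, graft orientation and days after surgery. Rootlet angle varies normally across the body, so measure against the local midline and subtract the angle at the same position in control grafts. Mount with spacers so flattening is consistent, and treat each animal as one replicate.

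Then screen three or four genes per batch with shared control RNAi donors. Ten grafts per gene gives about seven takes, a reasonable first pass for strong effects. Stagger the RNAi feeds so surgery overlaps analysis, and save cohorts of twenty for confirming hits.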